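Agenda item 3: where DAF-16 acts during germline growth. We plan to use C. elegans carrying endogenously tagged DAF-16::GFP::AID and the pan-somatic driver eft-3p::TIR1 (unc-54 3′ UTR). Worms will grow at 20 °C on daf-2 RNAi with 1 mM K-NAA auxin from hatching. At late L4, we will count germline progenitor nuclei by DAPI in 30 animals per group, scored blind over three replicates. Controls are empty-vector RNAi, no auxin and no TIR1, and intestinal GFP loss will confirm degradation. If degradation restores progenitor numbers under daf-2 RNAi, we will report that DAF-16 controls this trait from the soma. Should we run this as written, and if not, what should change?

Your controls cover most of the ways a rescue could mislead you. Worms without TIR1 reveal effects of K-NAA itself, those without auxin reveal basal degradation, and empty vector shows whether losing DAF-16 raises progenitor numbers regardless of daf-2. Blind counts of 30 animals over three replicates are reasonable, and staging at late L4 limits the effect of developmental delay.

The word "soma" in your conclusion, though, rests wholly on TIR1 being inactive in germ cells. Your endogenous tag makes DAF-16 degradable everywhere, and auxin reaches the germline. Intestinal GFP loss shows that degradation works in the intestine, but says nothing about which tissues were spared.

There is a real case that the germline might not be, though results with this driver differ between labs. The eft-3 promoter comes from a translation elongation factor gene that is active in germ cells, and the unc-54 3′ UTR is not a guaranteed block to expression there. TIR1 acts catalytically, so an amount too small to see could deplete a modestly expressed protein over days of exposure. Maternally supplied TIR1 could also act in young larvae. Germline silencing of transgenes works in your favour, but it varies with the insertion and cannot be assumed from the driver's label.

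This matters because DAF-16 acting within germ cells is a very plausible way for reduced insulin signalling to limit their proliferation. If it were degraded there, you would see restored counts, a dark intestine and well-behaved controls, exactly as you would for somatic action. The existing GFP tag lets you test this, provided you look while the progenitor pool is expanding and allow for the faint signal.

Add one control before assigning the site of action. Quantify germ-cell DAF-16::GFP at L2, L3 and L4 under daf-2 RNAi and auxin, comparing worms with and without TIR1 and using untagged worms for background. Report somatic control only if the germline signal is clearly measurable and preserved. Germline degradation is unproven here, but I consider it a substantial risk that your present controls cannot detect.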